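Delete a bacterial sensor protein, see the cells swarm poorly, and you might hastily declare its signalling system essential for swarming. But delete its partner regulator as well, and swarming can return to normal. The system was dispensable. Possibly the lone partner was sending inappropriate signals.

Now take an enhancer, a stretch of DNA that turns a gene on. Altering one short site can extinguish its activity in an embryo reporter assay, although cutting away the entire surrounding region leaves it working. A broken protein assembly at that site may be disabling everything else.

Both times, the tidier experiment leaves debris, and we blame the resulting failure on what is missing. Keep that in mind for this plan.

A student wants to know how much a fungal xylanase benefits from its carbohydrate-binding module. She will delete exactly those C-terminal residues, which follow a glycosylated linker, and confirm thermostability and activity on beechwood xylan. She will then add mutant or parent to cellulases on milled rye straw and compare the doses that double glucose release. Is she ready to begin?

Notice that she keeps a connector with nothing left to connect. Like the lone regulator or the spoiled enhancer region, it may burden the working remainder, here the catalytic domain. Her mutant would need extra enzyme, and the module would get the credit.

A retained glycosylated linker can indeed make a xylanase worse on straw than the bare domain, enlarging the apparent benefit perhaps fourfold, while passing both her quality checks. The cause is unproven and results vary between laboratories, so she has to look for herself.

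She should make both truncations in the same host, ending the shorter a few residues beyond the last catalytic helix, because clipping that helix may destabilise the fold. She should run all three proteins well below their melting temperatures, over at least a hundredfold molar range. Then she can report bare-domain dose over parent dose as the net benefit of module plus linker, and linker-bearing dose over bare-domain dose as the leftover's effect.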